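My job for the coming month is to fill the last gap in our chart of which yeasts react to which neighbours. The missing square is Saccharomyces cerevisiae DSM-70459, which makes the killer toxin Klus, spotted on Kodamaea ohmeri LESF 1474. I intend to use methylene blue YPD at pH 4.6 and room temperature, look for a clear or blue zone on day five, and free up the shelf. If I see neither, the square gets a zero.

That zero would be wrong. This exact pair forms a late white halo rich in elongated cells, without clearing, staining or detectable killing. The halo depends on the satellite RNA encoding Klus.

So I need the shelf longer. I'll score day five as planned, then look for rings every two days for two weeks, since the timing is unsettled. When one shows, I'll compare ring and distant lawn for elongated cells and colony survival, and spot the producer beside a derivative cured of the satellite. My square gets two entries, one for killing and one for the ring.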